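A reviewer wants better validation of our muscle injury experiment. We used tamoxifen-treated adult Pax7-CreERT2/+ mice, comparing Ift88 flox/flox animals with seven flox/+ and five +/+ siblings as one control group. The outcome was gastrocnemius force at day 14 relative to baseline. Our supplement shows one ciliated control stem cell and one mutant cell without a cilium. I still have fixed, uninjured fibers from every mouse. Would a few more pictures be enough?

You need counts by genotype, because seven of your controls may be partly affected. Conditional Ift88 heterozygotes can regenerate less well and have fewer ciliated stem cells, while still offering plenty of cilia to photograph.

The most important revision is to repeat the force comparison using only the five +/+ siblings as controls. Show flox/+ as a partial-loss group and calculate h = (wild type − heterozygote)/(wild type − knockout). Your submitted difference equals the corrected one multiplied by (1 − 7h/12), so a halfway phenotype would have hidden nearly 30% of it.

Then label about 20 fibers per animal for PAX7, detyrosinated tubulin and FOP, covering at least four animals of each genotype. Classify each stem cell's shaft as absent, below 1 µm or longer. FOP alone marks only the base and counts as absent. Plot the percentages for each mouse.

The heterozygote effect rests on limited evidence, and these counts will help show its size in your colony. Leave the groups separate whatever the significance test says.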